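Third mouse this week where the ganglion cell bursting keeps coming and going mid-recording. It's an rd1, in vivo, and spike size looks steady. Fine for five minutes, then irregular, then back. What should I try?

I'd suspect fluctuating anaesthetic depth first, since steady spike size argues against losing the cell. Log breathing, heart rate and, if possible, EEG alongside the spikes. If the changes follow top-ups, switch to an infusion or steady vaporiser setting. Urethane produces spontaneous state cycles lasting minutes even at a constant dose, so there I'd sort the data by state.

Next comes temperature or oxygenation. A heating pad cycling on and off could give just this pattern, so log its output as well as rectal temperature. Hold 37 °C, give supplemental oxygen, keep the airway clear and check that nothing presses on the eye. Also keep the lighting constant, because rd1 retinas retain melanopsin responses and sometimes residual cone responses.

The quickest test is one 30-minute recording with nothing adjusted, plotting burst rhythmicity against those logs. Then deepen the anaesthesia slightly and see whether you can reproduce the switch. Record a second cell or the local field potential if you can. Everything changing together suggests a systemic or network cause, whereas one cell changing alone suggests something local, including electrode pressure, so back off a few microns.

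If physiology is steady and it still switches, the rhythm may simply be intermittent. Keep those mice, and report the fraction of time spent bursting along with the frequency within those periods.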